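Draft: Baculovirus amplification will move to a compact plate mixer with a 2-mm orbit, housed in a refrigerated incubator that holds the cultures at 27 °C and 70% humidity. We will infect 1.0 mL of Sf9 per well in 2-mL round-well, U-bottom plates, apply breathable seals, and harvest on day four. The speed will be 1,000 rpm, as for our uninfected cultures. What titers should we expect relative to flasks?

Comments: Heat from the mixer might be the first worry, but the incubator holds the cultures at temperature. The weaker assumption is that one level of agitation will serve a suspension whose particles change size. Sedimentation scales with the square of diameter, so something that becomes a quarter wider descends about 1.6 times as fast, and may escape a flow that used to carry it.

Here infection does the widening, after the speed has been judged on healthy cells. I would suspect variable titers, possibly below those from flasks, which could pass for differences between viruses. The size of any loss can't be predicted.

On a 3-mm orbit, infected Sf9 in these plates need about 1,200 rpm, an acceleration of 2.4 g, however well uninfected cells grow at lower speeds. Your setting supplies only 1.1 g. Matching the acceleration takes about 1,470 rpm, but that is a first guess, since a different orbit also changes the flow pattern.

1. If a 3-mm shaker is available, amplify on it at 1,200 rpm.
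2. Otherwise, try about 1,300, 1,500 and 1,700 rpm, within the mixer's rating, with visibly swollen Sf9 at 1.0 mL.
3. Count cells from the upper liquid immediately after stopping and again after resuspension. Reject speeds at which the count rises, viability falls or the seal gets wet.
4. Compare titers at the chosen speed with a flask control before moving the work over.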